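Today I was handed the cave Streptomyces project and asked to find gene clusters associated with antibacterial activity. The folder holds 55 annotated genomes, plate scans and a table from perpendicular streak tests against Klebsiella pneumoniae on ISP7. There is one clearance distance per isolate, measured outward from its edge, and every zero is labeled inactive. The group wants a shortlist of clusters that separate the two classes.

My comparison depends on those labels, and I cannot trust the negatives yet. On this medium, Klebsiella can grow against a producer while disappearing farther out. Such an isolate would sit in my inactive class and weaken the association I am seeking.

I will therefore begin with the scans, following each streak to its tip alongside matched producer-free controls. Thinning counts only if it exceeds the variation among controls. For every weak or empty stretch, I will subtract its starting distance from its ending distance, keeping separate sums for partial and complete inhibition. An isolate stays negative only if its whole streak looks like the controls.

A fading tail could also mean that the inoculum ran out. I will request repeats for distant zones and for plates lacking even controls, using fresh 0.5 McFarland suspension swabbed uniformly, with the direction reversed on a duplicate. A real zone should hold its position relative to the producer.

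Then I can compare clusters, leaving unresolved isolates unlabeled and inferring no mechanism from zone position.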